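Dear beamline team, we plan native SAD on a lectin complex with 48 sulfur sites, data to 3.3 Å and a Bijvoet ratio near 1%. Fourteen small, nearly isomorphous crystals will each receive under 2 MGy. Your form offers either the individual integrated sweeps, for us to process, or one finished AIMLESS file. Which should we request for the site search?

Dear colleagues, damage to the sulfurs is a natural worry, but your dose is low enough to leave it aside. What matters more is that a finished file fixes one set of corrections under a very slender signal. Their imperfections can drown that signal, and once observations are averaged, they cannot be rescaled individually. Our file might show no usable Bijvoet differences, and you would fault the lectin crystals unfairly.

Please request the individual sweeps. Weak sulfur data that fail with AIMLESS can solve with phenix.scale_and_merge, probably thanks to smaller scaling errors, though this has not been widely tested. Index all fourteen consistently, keep Friedel mates apart, and let that program apply local scaling and anomalous weights before you exclude any or apply for more time. Use its output for SHELXC and SHELXD. Ask also for several low-dose turns per crystal, aiming at a combined multiplicity of at least 250 and I/σ around 125 or higher, as guides rather than guarantees.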